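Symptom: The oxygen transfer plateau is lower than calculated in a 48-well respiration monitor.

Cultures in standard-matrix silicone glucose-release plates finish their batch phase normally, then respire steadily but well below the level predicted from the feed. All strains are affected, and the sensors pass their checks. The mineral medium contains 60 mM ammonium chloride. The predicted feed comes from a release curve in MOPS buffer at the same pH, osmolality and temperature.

Remeasure glucose release in the complete, uninoculated medium, with its ammonium chloride included. In the standard matrix, measurable delivery drops as ammonium rises, settling at about half beyond roughly 20 mM. An otherwise well-matched buffer therefore predicts about twice the feed, and too much respiration. Ammonia may react with glucose inside the silicone, although this is unproven.

1. Keep the plate format, fill volume, shaking and temperature used for cultures. Rates from 96-well plates cannot simply be borrowed.
2. Harvest three separate wells at each of several times spanning the run.
3. Convert concentrations to masses using volumes corrected by weighing.
4. Fit the straight portion to m = v × t + m0, with m as glucose mass, v as rate, t as time and m0 as the initial burst.
5. Recalculate the expected plateau from v, and check that residual glucose in the cultures is near zero.

Avoid applying a blanket factor of two to every plate. One high-release silicone is almost indifferent to ammonium, pH and osmolality, so each formulation needs its own curve.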